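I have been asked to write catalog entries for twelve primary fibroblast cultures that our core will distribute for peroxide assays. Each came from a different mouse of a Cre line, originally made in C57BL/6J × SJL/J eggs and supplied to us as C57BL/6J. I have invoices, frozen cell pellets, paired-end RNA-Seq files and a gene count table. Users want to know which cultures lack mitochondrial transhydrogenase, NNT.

The invoices suggest that all twelve do, but SJL/J contributed an intact Nnt allele that may still be there. K18-hACE2 has the same founding cross, and those mice can carry intact Nnt even when sourced from Jackson or backcrossed locally. I need a call for each donor, since one culture cannot speak for the rest.

The count table will not settle it. The deleted allele still makes RNA, and the standard reference genome is itself C57BL/6J. I will work from raw reads.

First, I will take exons 2 and 9 from a full-length Nnt transcript. Exon 2 survives the deletion and exon 9 does not. Because numbering varies, I must check that my exon 9 really falls inside the missing region.

Next, I will run BBDuk on each library, asking for exact 31-base matches to each exon and counting a pair once if either mate hits. Clear support for both means an intact allele is present. Plenty of exon 2 with no exon 9 points to homozygous deletion. Little of either means unknown.

Before believing a zero, I will multiply that culture's exon 2 count by the exon 9 to exon 2 ratio from similarly prepared carriers, then halve it in case the donor was heterozygous. The answer should be comfortably above five. The pellets will supply DNA for PCR distinguishing both alleles, to settle borderline calls and zygosity. PCR also covers me if I have no carriers for the ratio.

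Each entry will give genotype, supplier and breeding history separately. An intact allele excludes pure C57BL/6J without identifying the other strain, and a deletion does not prove purity. I will predict full-length NNT for carriers, none for homozygous deletions, and leave unknowns open.

Finally, I will advise users to tabulate genotype against lab and treatment, adjust for it where it varies independently, and report confounding where it does not.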